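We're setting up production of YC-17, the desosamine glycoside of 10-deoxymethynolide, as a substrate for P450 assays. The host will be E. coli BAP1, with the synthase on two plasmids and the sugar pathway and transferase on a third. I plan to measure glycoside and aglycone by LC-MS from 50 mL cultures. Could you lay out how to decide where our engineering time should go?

Start by finding out how many moles of polyketide your strain makes with and without the sugar plasmid. The ratio of glycoside to aglycone will not tell you that.

In narbomycin production, desosamine genes can lower output around 30-fold and leave no visible aglycone. Knocking out host pathways that use the same TDP-sugar precursor then gives over ten times the titre. This is known for the K207-3 lineage in shake flasks. Whether it carries over to your host and synthase is something to test, as follows.

1. Prepare two versions of the synthase strain, one with the sugar plasmid and one with its empty backbone.
2. Grow replicate cultures with the same antibiotics, medium, induction and harvest time. Record final cell densities.
3. Spike known amounts of each compound into nonproducing culture and extract them to determine recovery.
4. Run separate standard curves for YC-17 and 10-deoxymethynolide, because they ionise differently. Confirm that the control makes the correct ring, and repair the synthase first if it does not.
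5. Correct for recovery, convert to moles per litre, and add glycoside to aglycone for each culture.
6. If neither strain makes much, get the synthase working and repeat the comparison.
7. If the totals are substantial and close, there is little to reclaim. Improve the synthase when conversion is complete, or sugar supply and transfer when aglycone is left over.
8. If the sugar strain makes far less, you have detected a loss without identifying its cause. Check which of rmlC, wecD, wecE, vioA and vioB your host carries and inactivate them, even if conversion is complete. Keep the sugar plasmid's copy number as it is, since lowering it costs titre with narbomycin.
9. Grow the deletion strain beside its parent, with the same plasmids in both. If it delivers more YC-17 per litre, make it your production host.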